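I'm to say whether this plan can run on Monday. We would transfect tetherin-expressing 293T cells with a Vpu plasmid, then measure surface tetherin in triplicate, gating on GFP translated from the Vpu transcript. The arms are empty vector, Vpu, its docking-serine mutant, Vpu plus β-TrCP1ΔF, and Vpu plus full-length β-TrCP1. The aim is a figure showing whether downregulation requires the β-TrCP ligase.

Uneven transfection is the obvious complaint, but the GFP gate already restricts us to cells expressing the construct.

What bothers me is that I can draw both of our interventions as arrows pointing at the same few residues. If I wreck a binding site, or park something on it, I risk evicting every partner it has. Getting the same answer twice then tells me little about any particular partner.

Our mutant does the wrecking, and ΔF, which binds but lacks the F-box, does the parking. Both could impair Vpu even if the ligase were dispensable, so the error would run towards declaring a requirement. Does the full-length arm help? Not enough. It might let go of Vpu while ΔF stays on. That's untested, but matching bands on a blot wouldn't exclude it.

Nor can I borrow the answer, because labs disagree for reasons nobody has explained. Vpu's antagonism of tetherin can survive siRNA against both paralogs, yet knockout can take away almost everything the motif contributes. I need to check our cells, and survival after knockdown won't settle it.

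So Monday's experiment can run only under the heading "requires an intact motif and is blocked by a motif-binding receptor fragment". For the intended figure, I'll request a β-TrCP1/β-TrCP2 double knockout and a β-TrCP2 add-back. Each line gets wild-type Vpu, mutant Vpu and its own empty-vector baseline. I'll put the ligase in the heading only if knockout brings wild type down to the mutant and add-back separates them again.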